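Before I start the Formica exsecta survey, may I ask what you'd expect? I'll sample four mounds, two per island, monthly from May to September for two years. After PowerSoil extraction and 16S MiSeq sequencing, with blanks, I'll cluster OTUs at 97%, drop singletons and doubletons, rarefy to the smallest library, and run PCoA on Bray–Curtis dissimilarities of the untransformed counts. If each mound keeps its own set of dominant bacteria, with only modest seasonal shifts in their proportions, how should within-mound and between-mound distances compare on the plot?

Four mounds sampled five times a year for two years give 40 samples, ten per mound. Bray–Curtis dissimilarity on equal-sized libraries is one minus the summed shared proportions, so it mainly follows the dominant OTUs. As a rough illustration, seasonal changes that redistribute 15 to 30% of reads give within-mound values of 0.15 to 0.3, whereas mounds sharing only 20 to 40% of their abundance differ by 0.6 to 0.8.

Rarefying could blur that contrast if the smallest library were very shallow. At several thousand reads, however, an OTU at 5% is counted hundreds of times, with a relative error below about 10%. The rare tail adds perhaps 0.1 to 0.3 of background dissimilarity, well short of the separation between mounds. Only a nearly failed library would threaten this, and it should be removed before the depth is set. Dropping singletons and doubletons barely affects the dominant taxa.

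The metric could also shape the plot, because it saturates at one and can bend a long gradient of species turnover into a horseshoe. That requires a succession of communities with little overlap between its ends. Modest shifts around four persistent compositions provide no such trajectory within mounds. Saturation might distort the spacing among mounds, but it would not manufacture their clustering, and emphasizing abundant taxa suits the question. Projection is a smaller, related limitation: four distinct groups can require three axes, so two mounds may overlap on the first two and separate on the third.

Within-mound distances should therefore be clearly smaller than between-mound distances. The expected plot has four compact clusters, each containing its mound's samples from both years, with modest seasonal scatter. Any apparent overlap can be checked against axis three and the original dissimilarities. Mounds on the same island need not be nearest neighbors unless they share more of their abundant bacteria.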